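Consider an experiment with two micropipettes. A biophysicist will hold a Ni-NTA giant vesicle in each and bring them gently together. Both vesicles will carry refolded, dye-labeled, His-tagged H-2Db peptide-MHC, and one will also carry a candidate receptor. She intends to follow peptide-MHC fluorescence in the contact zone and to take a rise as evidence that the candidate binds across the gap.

**Would a rise establish receptor binding?**
No. Such peptide-MHC accumulates between coated vesicles without receptor. If membrane alignment lets weak attractions cooperate, even well-folded protein could do so.

**What should she measure first?**
She should join two ligand-only vesicles at her working loading and divide contact intensity by their summed free-membrane intensities. Exceeding both a lipid dye and CD58-only pairs indicates self-binding.

**What if it self-binds?**
She should put only receptor on the second vesicle, mark it separately, and use the batch if enrichment clearly exceeds that against a receptor-free vesicle.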